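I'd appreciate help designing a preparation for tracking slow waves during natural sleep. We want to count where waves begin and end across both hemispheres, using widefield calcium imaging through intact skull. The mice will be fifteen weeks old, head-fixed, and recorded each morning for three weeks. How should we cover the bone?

You need an unbroken view through a covering that goes on wet. If it hardens before you've dealt with its imperfections, they become fixed holes in every frame.

The customary cyanoacrylates and methacrylate cements can do just that. A wave passing beneath a blind patch would seem to stop on one side and restart on the other, giving you false endpoints and origins.

I recommend a 10 mm coverslip over NOA61, an optical adhesive that you can keep correcting until you cure it with UV. Begin with a central drop, lower the glass, and fill from the perimeter. When magnification shows no bubbles, shield the eyes and cure. Don't pretreat the bone: urea/detergent windows often cloud within your three weeks, and EDTA offers no measurable improvement in vessel visibility. Labs have had differing outcomes, so image the windows at surgery and weekly, and check that apparent wave origins don't border obscured patches.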